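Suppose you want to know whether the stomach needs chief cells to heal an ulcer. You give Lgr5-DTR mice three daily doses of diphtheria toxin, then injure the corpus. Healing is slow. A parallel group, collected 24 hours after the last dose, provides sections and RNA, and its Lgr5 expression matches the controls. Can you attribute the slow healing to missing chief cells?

First establish whether they were missing, which that RNA result cannot tell you. Surviving gland and isthmus cells apparently raise Lgr5 enough to hide nearly complete ablation, whether you use qPCR or in situ hybridization. Stain the parallel group for gastric intrinsic factor, GIF. Depletion is one minus the ratio of GIF-positive cells per gland to the vehicle mean. If those cells have virtually vanished, and histology agrees, your explanation remains viable. Findings are sparse and differ between laboratories, so track both markers over time yourselves.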